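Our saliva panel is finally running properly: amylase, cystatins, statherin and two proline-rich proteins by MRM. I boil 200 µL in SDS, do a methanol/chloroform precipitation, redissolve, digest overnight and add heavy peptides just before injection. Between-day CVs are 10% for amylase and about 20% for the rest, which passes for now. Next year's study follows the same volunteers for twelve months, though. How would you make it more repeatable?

I'd replace the methanol/chloroform step first. Statherin and proline-rich proteins can precipitate incompletely, which would explain why amylase behaves better, and your heavies arrive too late to correct any preparation losses.

Try heating 20 to 50 µL of saliva in 1% sodium deoxycholate with 100 mM Tris at pH 8.5, then reduce, alkylate and add the heavies before trypsin at about 1:25. Digest for a fixed time, acidify, spin out the detergent and desalt. Compare both methods using five aliquots of one pool on each of three days. If you need SDS, try S-Trap, checking statherin recovery. Heavy peptides won't correct incomplete digestion, so run one time course and pick a point on the plateau.

For the study, freeze enough single-use aliquots of pooled saliva at minus 80 °C to process three per batch. Buy one lot each of trypsin and heavies, and aliquot those too. Ideally, run each volunteer's full series together in random order, and start a storage stability check now.

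Collection may well vary more than the assay. Fix the time of day and method, allow an hour without food or toothbrushing, and record flow rate. Chill immediately and freeze promptly, because statherin degrades quickly, and keep any clarifying spin identical, since some targets sediment with the mucins.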